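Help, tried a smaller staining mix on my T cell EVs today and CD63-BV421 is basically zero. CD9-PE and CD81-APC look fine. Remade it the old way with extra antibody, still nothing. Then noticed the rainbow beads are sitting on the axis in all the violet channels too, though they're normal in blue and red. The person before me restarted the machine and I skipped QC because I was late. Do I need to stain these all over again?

No, keep your samples cold and dark. The beads don't depend on your staining, so the violet laser is probably off or didn't initialise after the restart.

Check that it's enabled, allow it to warm up, and run QC. If it's on, confirm that the usual configuration, violet gains and filters are in place. If the beads are still flat, prime out any bubbles and ask the facility to check laser delay, shutter and alignment.

Once the beads look normal, rerun both preparations with their controls, which will also tell you whether the smaller mix works. If it can't be fixed today, use another EV-capable cytometer with a violet laser, or hold the samples at 4°C overnight, ideally undiluted. Disregard today's CD63 readings and flag the fault for the next user.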